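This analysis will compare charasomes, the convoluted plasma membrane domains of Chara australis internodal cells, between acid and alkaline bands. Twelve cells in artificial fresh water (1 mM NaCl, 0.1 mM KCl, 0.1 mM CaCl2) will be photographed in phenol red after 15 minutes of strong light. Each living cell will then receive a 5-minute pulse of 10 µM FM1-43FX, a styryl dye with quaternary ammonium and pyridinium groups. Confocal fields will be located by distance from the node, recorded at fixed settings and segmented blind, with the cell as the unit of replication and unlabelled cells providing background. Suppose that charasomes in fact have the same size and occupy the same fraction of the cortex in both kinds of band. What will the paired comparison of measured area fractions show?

Let's follow the dye in, because equal structures only give equal measured areas if they stain comparably. Could band pH change the dye itself? Its quaternary ammonium and pyridinium groups stay charged from roughly pH 6 in acid bands to 9 or 10 in alkaline ones. The FX version also carries an amine that could partly lose its proton, but we still have a membrane-binding cation whose fluorescence depends mainly on entering lipid.

Next we cross the wall, a cation exchanger that could hold dye back in this dilute medium. Its pectin carboxyls are already mostly ionised at pH 6, though, so we expect broadly similar retention in both bands. The pH contrast also tends to fade once we leave strong light and change solutions.

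How much staining difference would matter? We would need enough to push charasomes below the segmentation threshold or appreciably shift their edges. Their folded membrane makes them much brighter than the surrounding flat membrane, so modest differences should have little effect on area.

So we should see approximately equal area fractions, with paired differences scattered around zero. Optical blur may enlarge these small structures, but it will do so similarly in both bands.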